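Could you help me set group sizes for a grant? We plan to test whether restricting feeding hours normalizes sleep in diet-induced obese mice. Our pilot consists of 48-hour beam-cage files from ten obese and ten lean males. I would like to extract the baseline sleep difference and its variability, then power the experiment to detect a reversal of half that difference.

The standard move is to count 40-second beam silences as sleep, but that can erase the very excess you hope to reverse, making your sample size meaningless. Thresholds of 20, 30 or 50 seconds are no remedy. Present the pilot as locomotor activity only. Record EEG/EMG in lean and obese mice, then use half their sleep difference and the between-mouse standard deviation in your power calculation. Expect a full difference of roughly one to two hours daily. Budget for EEG in the main experiment too, since dietary changes can shift sleep without a corresponding shift in activity.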